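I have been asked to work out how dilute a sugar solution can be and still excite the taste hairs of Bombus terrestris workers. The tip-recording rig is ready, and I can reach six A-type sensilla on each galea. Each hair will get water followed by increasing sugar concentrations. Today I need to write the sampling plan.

Six hairs would double my data, but I should record only hairs 1–3, counted from the tip, in every bee. Hairs 4–6 respond more to water, and I cannot sort those spikes from the main sugar neuron's. Could I subtract the blank? No, because solutes suppress water firing, so I would remove spikes that were no longer there and might overestimate the threshold. An additive position term makes the same mistake. Evidence for this layout is thin, so I will first try water on all six, then fix my positions before viewing sugar responses.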